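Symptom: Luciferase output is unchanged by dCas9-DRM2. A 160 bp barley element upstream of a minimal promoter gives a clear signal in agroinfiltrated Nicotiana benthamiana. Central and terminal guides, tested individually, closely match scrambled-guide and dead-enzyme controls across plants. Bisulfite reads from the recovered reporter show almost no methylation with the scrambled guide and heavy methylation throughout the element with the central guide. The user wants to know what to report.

Report that added methylation did not detectably alter this element's activity under these conditions. A flat methyltransferase result can mislead when the leaf has already methylated the reporter, leaving nothing to add, and that case calls for targeted removal with dCas9-TET1. Here, the scrambled-guide reads show that the element started essentially unmethylated, and the central guide methylated it, so the intended comparison took place. Divide the targeting/scrambled signal ratio for active DRM2 by that for dead DRM2 within each leaf, then give the mean log ratio and its confidence interval across plants.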